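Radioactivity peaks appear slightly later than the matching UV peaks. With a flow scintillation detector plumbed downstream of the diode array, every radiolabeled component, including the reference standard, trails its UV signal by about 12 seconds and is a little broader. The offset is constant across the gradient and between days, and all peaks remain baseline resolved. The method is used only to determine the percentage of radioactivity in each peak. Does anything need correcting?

No, nothing needs correcting. A constant 12-second lag is the transit time between the two detectors, and the slight broadening comes from the larger radioactivity flow cell, the tubing and any mixing with scintillant. Neither changes the percentage of radioactivity in peaks that remain baseline resolved.

Just integrate the radiochromatogram using its own peak boundaries, since windows copied from the UV trace could clip the tails. Note the offset in the method, and enter it as a detector delay if you want the traces to line up in the report. Remeasure it with the reference standard if you change the flow rates, tubing or cell.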